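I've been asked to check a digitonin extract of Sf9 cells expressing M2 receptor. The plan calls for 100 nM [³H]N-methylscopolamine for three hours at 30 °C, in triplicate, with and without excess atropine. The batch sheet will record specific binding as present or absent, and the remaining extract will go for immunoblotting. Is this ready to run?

Label carried along by detergent could pass for receptor, but the atropine blanks account for that.

I do notice that I'm taking one fairly early reading from a system that may still be adjusting. When sites change affinity slowly, the amount bound depends on when one looks. In this preparation binding crests near 20 minutes and then sinks, probably through a shift to weaker binding, until it is steady from 9 to 21 hours. For a Kd or Bmax I would need about 15 hours.

Could the surplus change my entry on the sheet, though? An extract with no functional receptor has no specific binding to overshoot. One with functional receptor binds at three hours and still binds at the plateau, since 100 nM is about ten times the equilibrium Kd. My counts may be high, but “present” will be true either way. I'll run the three-hour assay as written.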